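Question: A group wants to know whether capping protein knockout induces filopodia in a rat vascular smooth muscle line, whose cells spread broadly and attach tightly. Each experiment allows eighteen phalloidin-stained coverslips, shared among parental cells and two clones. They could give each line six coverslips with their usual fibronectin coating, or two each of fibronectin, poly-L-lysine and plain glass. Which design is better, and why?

Model answer: The first design invests everything in one setting, and that setting exerts its own influence on the outcome. Where a fixed condition holds a response down, additional samples merely measure the suppressed response more precisely.

Tight attachment could be such a condition for these muscle cells. If losing capping protein strengthens their grip further, protrusions might remain scarce despite freer actin growth, and the group would dismiss a real effect.

The grounds for suspicion come from mouse fibroblasts, in which fibronectin masks this phenotype. Knockouts make extra stress fibers and focal adhesions on it, but plentiful filopodia on glass or poly-L-lysine, probably because weaker adhesion leaves the membrane slacker. Smooth muscle need not behave alike, since knockout melanoma cells produce filopodia readily on laminin.

The second design is better because it tests the possibility before a negative is accepted. The group should seed sparsely and keep serum equal, as adsorbed proteins can make glass stickier. A pilot at 3, 6 and 18 hours can identify the earliest time with all lines attached and parental spreading steady. They should fix gently, check living cells for outward growth of the projections, and compare each clone with parental cells on the same surface. An excess confined to glass or poly-L-lysine would show that fibronectin conceals the phenotype here too.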